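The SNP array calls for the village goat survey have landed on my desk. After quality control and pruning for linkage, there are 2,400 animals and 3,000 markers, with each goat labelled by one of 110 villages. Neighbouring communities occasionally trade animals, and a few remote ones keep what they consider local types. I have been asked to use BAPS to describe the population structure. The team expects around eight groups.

Thousands of SNPs will help distinguish partitions, but only among those the search visits. Setting the maximum K to 20 looks generous, yet it also makes the opening split coarse. A small local type could remain lumped with its neighbours in every replicate. That comes from the search, so I should expect the risk with array data too.

I will therefore cluster villages first and treat their best log marginal likelihood as the minimum acceptable score. A village partition is a valid goat partition, with the same score under identical data and model.

Then I will cluster goats, replicating at maxima of 100, 400, 700 and higher if needed. I cannot know the necessary value beforehand. I will stop once scores reach that minimum and flatten, and treat agreement below it as a stuck search. If I can supply the village partition as a starting point, I will do that as well.

Finally, I will choose the top score, compare memberships, check small clusters for half-siblings, and document the maxima and both scores.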